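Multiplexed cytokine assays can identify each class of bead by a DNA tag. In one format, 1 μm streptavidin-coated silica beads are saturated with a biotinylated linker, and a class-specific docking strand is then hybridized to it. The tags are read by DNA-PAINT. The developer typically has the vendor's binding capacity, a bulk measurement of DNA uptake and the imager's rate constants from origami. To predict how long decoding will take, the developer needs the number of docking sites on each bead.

Count individual binding events over the whole bead, and convert them to sites by inverting a kinetic simulation. A nominal capacity near 3 × 10⁵ can correspond to only hundreds of usable sites, so decoding could take about a thousand times longer than predicted. Even a packing estimate of 10⁴ can be far too generous, and bulk uptake includes strands that imagers cannot reach. The evidence covers one bead product, crowding is an untested explanation, and other attachment chemistries need not share the shortfall. Measure each preparation as follows.

1. Set up HILO illumination with an astigmatic lens. TIRF would capture only the bottom of the bead.
2. Choose concentration c and duration t so that n = k_on × c × t is near one. At 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. Use 100 ms frames, and reduce c if spots overlap. A concentration based on vendor capacity would leave the movie nearly empty.
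3. Locate beads through their autofluorescence and extract each localization cloud with DBSCAN. Discard misshapen clouds, and record the fraction of beads indistinguishable from background.
4. Combine localizations in consecutive frames into events, splitting groups separated by more than the mean lateral uncertainty. Avoid whole-bead qPAINT dark-time analysis if events coincide.
5. Simulate beads with a range of site numbers N, using binding rate k_on × c and the imager's off-rate. Plot events E against N, and read off N for each real bead. This corrects for both unvisited and revisited sites. The answer should lie near E/n.
6. Repeat the calculation on half the movie and at another concentration. N should stay constant. Beads with noncomplementary strands should give far fewer events.

Present the distribution as origami-equivalent accessible sites. A slower true on-rate lowers the count proportionally without failing these checks, so predict decoding time with the same on-rate. The procedure is demonstrated up to about 2,000 sites per μm² and does not give total DNA loading.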